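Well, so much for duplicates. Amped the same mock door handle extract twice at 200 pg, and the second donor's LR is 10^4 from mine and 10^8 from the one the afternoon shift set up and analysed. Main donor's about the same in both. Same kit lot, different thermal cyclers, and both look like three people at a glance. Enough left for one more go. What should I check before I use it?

Check that the two were analysed the same way, because that costs no extract. Stochastic variation in a minor donor at 200 pg is my best bet, but four logs is enough to suspect the analysis too. Put both raw files through identical thresholds, artefact edits, contributor number, propositions, model and population settings. Look especially for one run conditioning on the main donor, and run each twice to check convergence. If you use MaSTR, confirm that you both quoted the Overall LR. Its Simple LR doesn't hold a donor to one contributor position across loci, and can be several logs higher for a minor while a clear major changes little. If the gap closes, you needn't amplify again.

If it survives, compare per-locus LRs alongside the electropherograms. Scattered losses of the second donor's alleles, with similar overall heights, indicate sampling. One or two loci carrying the whole difference suggest a miscalled or deleted peak, so recheck those calls.

If your whole profile is weaker, compare template volumes, pipettes and injection conditions. The main donor's LR can stay steady despite a large signal loss. A weak size standard calls for reinjecting the existing product, while a weak positive control with a normal standard points to setup or cycling, so compare cycle number and ramp rate.

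Only use the last aliquot once any fault is fixed. Mix and spin it, amplify 200 pg on a verified cycler with controls, and analyse the replicates jointly if you're validated for that. If it's just sampling, both results are legitimate, so record both and save the extract.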